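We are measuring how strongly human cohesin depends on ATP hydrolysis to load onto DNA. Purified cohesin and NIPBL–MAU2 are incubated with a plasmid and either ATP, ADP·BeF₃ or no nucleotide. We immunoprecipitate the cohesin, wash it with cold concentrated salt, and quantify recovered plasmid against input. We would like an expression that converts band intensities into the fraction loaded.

Incubate half the washed beads for 60 minutes at 32°C in nucleotide-free 500–750 mM NaCl, and calculate loading from the DNA they keep. Leave the other half in that buffer on ice, then wash both cold.

The formula follows from what holds the plasmid. Let L be completed loading and B background. Let G be the gripping intermediate, which accumulates without hydrolysis and encloses DNA between the loader and Smc3. That enclosure survives cold salt, so cold recovery is

C = L + G + B.

Linearization releases both L and G, so it cannot separate them. Prolonged warmth in salt removes G while largely sparing L, leaving

W ≈ L + B.

With equal halves, W = 2 × warm-retained DNA / input. The no-nucleotide reaction supplies B, hence

L ≈ W − W(no nucleotide).

C − W estimates G, plus any loaded complexes lost on warming. With the analog, G can be the entire specific signal.

These conditions come from fission yeast proteins. For human cohesin, run a time course and choose a duration where the analog signal levels off while the ATP signal persists. Confirm that cohesin stays bead-bound and that linearization releases the surviving DNA.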